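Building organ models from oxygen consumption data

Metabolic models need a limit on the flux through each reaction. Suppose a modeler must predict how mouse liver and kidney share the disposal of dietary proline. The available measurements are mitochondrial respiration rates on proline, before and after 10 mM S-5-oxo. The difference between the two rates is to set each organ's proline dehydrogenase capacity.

A quick subtraction would give kidney almost no capacity and wrongly shift proline disposal toward liver. This dose of S-5-oxo curbs liver respiration but has virtually no effect on kidney, where the enzyme is nevertheless active.

Before fitting, obtain rates with tetrahydro-2-furoic acid (THFA), which acts in both organs. Use 0, 2, 5 and 10 mM at a fixed 5 mM proline and 2 mM ADP. Keep the reaction wherever inhibition grows with dose. Because competitive inhibition may be incomplete, treat the THFA-sensitive rate as a minimum estimate of enzyme-dependent respiration.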